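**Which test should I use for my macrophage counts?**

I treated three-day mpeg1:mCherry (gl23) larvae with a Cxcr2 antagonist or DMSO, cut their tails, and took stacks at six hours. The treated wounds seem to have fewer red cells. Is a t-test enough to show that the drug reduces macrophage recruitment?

No test can establish that from red counts alone. The gl23 line also labels some neutrophils, perhaps a quarter of your red wound cells, so blocking neutrophils could explain the drop.

Repeat with larvae that also carry mpx:GFP (i114), and inspect both channels slice by slice. Call a cell a neutrophil if it is green-only or evenly filled with both colors. Compare only the remaining red cells, including those with green inclusions, as macrophages. That quarter is a thinly supported estimate, so measure the overlap in both treatment groups.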